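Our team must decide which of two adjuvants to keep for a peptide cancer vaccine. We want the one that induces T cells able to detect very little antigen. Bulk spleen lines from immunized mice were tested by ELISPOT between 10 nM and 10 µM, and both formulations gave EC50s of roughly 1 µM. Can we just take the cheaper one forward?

The natural first move is to call matching EC50s a tie, but those values describe the dominant responders. One adjuvant could have induced a sensitive minority that appears only as a low-dose tail. Before choosing, retitrate to 10 pM and compare, across mice, the lowest dose whose unsubtracted count reaches double background. Favor the adjuvant with lower endpoints only if backgrounds match and its tails remain after scaling to maximal response, since magnitude alone shifts endpoints. Support for this criterion is slim, so replicate before committing.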